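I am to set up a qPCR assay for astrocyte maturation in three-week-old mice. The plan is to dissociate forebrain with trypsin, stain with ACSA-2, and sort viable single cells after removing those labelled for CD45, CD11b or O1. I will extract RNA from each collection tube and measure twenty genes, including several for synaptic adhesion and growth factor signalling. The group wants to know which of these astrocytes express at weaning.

Nothing in that exclusion panel targets neurons or endothelium, and my gene list overlaps with both. I could assume that digestion kills the neurons, but qPCR will amplify their RNA if it reaches the tube in any form.

In papain-digested adult mouse brain, taking ACSA-2-intermediate events along with the high cells raises neuronal and endothelial markers despite these exclusions. Taking only high cells lowers both, though some signal remains. That rests on limited evidence, and it isn't established for young mice or trypsin, so I need a pilot.

I'll gate high and intermediate events separately and see whether their forward and side scatter differ. Then I'll collect high-only, high-plus-intermediate and unsorted samples, noting the yields because I don't know how many astrocytes the narrower gate costs. In each I'll measure Aldh1l1 and Aqp4, Tubb3 and Snap25, and Pecam1 and Tie1. If both sorts deplete the last two pairs poorly, I'll revisit the preparation and gates.

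I'll plan on high-only collection, with the same criteria for every pup, and run the twenty genes once both unwanted signals prove low.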